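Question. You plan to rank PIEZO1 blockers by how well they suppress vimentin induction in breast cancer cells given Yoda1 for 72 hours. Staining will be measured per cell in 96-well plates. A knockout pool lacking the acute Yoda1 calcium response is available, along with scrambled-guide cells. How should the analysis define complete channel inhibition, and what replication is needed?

Model answer. Unequal growth could distort whole-well signals, but measuring per cell deals with that.

The scale depends on equating a drug's slow effect with its immediate action on a target. Prolonged exposure can recruit other routes, so silencing the target need not restore baseline. If some vimentin induction bypasses PIEZO1, defining vehicle as complete inhibition would make a perfect blocker look partial.

PIEZO1 loss often abolishes slow Yoda1 responses, but vimentin induction can partly persist despite a missing calcium signal. Findings vary between laboratories, so measure the floor before screening.

Treat knockout and scrambled cells together for 72 hours, each against its own vehicle, in at least three independent experiments. Calculate log(treated/vehicle) in the knockout divided by that in the control, with its uncertainty. A value near zero, with strong control induction, justifies vehicle as the floor. Otherwise, repeat in validated null clones before calling the remainder off-target, and scale inhibition to the portion that deletion eliminates.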